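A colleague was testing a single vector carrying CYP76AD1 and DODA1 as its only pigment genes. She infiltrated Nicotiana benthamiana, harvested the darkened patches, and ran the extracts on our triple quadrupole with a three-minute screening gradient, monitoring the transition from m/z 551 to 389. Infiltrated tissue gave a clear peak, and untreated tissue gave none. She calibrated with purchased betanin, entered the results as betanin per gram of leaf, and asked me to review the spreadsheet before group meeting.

Most people would start as she did, by taking that transition as proof of betanin. However, it only shows the loss of a sugar, wherever that sugar was attached. Her main betacyanin is more likely to be gomphrenin I, the 6-O-glucoside of betanidin, than betanin, the 5-O-glucoside. Her vector leaves glucosylation to the plant, whose enzyme probably favors position 6. Both isomers give m/z 551 and absorb near 538 nm, and a fast gradient may merge them.

I recommend repeating the identification this way.

1. Put a gomphrenin I standard beside the betanin standard. Gomphrena globosa flowers are a source, and beetroot extract will also locate isobetanin.
2. Infiltrate a control with an added betanidin or cyclo-DOPA 5-O-glucosyltransferase. It should make betanin and essentially no gomphrenin I. Keep the untreated control, and collect several leaves on different days, since proportions vary.
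3. Grind the tissue frozen and extract on ice with 10 microliters per milligram of 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid.
4. Replace the screening run with a 20-minute C18 gradient of 2–22% acetonitrile in 0.1% aqueous formic acid. Go no further until the standards separate.
5. Record 551.1 for the glucosides, 389.1 for betanidin and 340.1 for vulgaxanthin I, adding 470 nm for the last if a detector is available. Treat 389 under a 551 peak as a probable fragment.
6. Match retention times, then spike separate aliquots with each standard. The right one enlarges the leaf peak without splitting it.

The retention comparison matters most, because the evidence for gomphrenin I is limited and the host enzyme is unknown. Until she has made it, the spreadsheet column should read "betanidin glucoside, as betanin equivalents."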